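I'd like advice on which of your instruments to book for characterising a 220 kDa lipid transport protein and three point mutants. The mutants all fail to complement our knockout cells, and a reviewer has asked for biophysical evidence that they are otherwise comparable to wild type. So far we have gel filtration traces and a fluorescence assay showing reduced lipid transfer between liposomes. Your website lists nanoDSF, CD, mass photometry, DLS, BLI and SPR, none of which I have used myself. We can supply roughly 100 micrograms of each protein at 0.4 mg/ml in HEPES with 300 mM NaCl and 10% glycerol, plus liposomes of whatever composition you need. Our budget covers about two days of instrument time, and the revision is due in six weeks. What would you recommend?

I'd book nanoDSF and mass photometry for the first day, and BLI and DLS for the second. Together they address whether the mutants are stably folded, have the same oligomeric state and still bind and tether membranes. Your 100 micrograms is about 250 microlitres at 1.8 micromolar, which should just cover all four.

NanoDSF follows intrinsic fluorescence during heating and works in your existing buffer. Triplicate 10 microlitre capillaries, run from 20 to 95°C at 1°C per minute, use about 12 micrograms per protein. Similar curves with transitions within 1 to 2°C of wild type support comparable stability, although a local defect can go unnoticed in a protein this large.

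Mass photometry needs only a microgram or two and will readily distinguish monomers from dimers. We would measure at 10 to 20 nM, diluting just beforehand into glycerol-free buffer. Weak oligomers may dissociate at that concentration, so present it alongside your gel filtration traces.

For BLI, please bring fresh liposomes matching your transfer assay, with about 1% biotinylated lipid for capture on streptavidin sensors. Allow 50 to 60 micrograms per protein for a dilution series starting around 200 nM, in your transfer buffer without detergent. Glycerol must be matched across wells, and we would check for sticking to sensors without liposomes. This needs the most optimisation, so extra wild type would help. If it proves troublesome, liposome flotation in your own lab is a good substitute.

If yours is a bridge-like protein such as ATG2A, mutants might bind one membrane yet fail to capture a second, which could itself reduce transfer and complementation. Check by following liposome clustering with DLS under your transfer conditions, allowing 15 micrograms per protein. Titrate from 25 to 200 nM so saturation cannot hide a defect, include a no-protein control, and confirm that proteinase K reverses clustering. Unless tethering is intact, say that failed complementation could reflect either activity.

I would add CD only if the reviewer specifically wants secondary structure or nanoDSF shows no clear transition. HEPES and chloride absorb in the far UV, so it requires buffer exchange, typically into phosphate with sodium fluoride, and at least 30 micrograms more. DLS is also useful for checking the liposomes, while SPR would probably take too long to optimise.

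Try to book within two weeks, leaving time for another purification. Please send the reviewer's exact wording, supply all four proteins in the same buffer batch, and spin them and recheck concentrations after thawing.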